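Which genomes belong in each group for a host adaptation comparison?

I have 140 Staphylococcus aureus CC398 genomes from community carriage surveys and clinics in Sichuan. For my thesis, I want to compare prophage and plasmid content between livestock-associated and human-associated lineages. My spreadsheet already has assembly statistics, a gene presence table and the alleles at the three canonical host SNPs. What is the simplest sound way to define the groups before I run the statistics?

Most people would sort the spreadsheet by the SNP alleles. With Chinese isolates, that can put animal-adapted genomes in your human group and blur the differences you want to measure. The SNPs recognise the classic Western livestock lineage, but China has another, including pig MRSA, that carries the human alleles.

Download Chinese animal CC398 genomes, including methicillin-susceptible ones, plus farm worker genomes and international references. Your collection comes entirely from people, so it cannot reveal an animal clade by itself. Build a recombination-masked core-genome tree and map hosts onto it.

Define three groups by supported clade membership: classic livestock, regional livestock and human-associated. Set ambiguous genomes aside. Check that the regional group clusters with animal isolates and lacks a full complement of scn, chp and sak. Expect support from tet(L), often with erm(B) and aac(6')-aph(2''), whereas tet(M) usually accompanies the classic group.

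Keep the two livestock groups separate in your comparison. Since you used those genes to check the groups, do not present their differences as independent discoveries.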